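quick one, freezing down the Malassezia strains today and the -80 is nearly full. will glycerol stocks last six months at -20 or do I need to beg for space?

Beg for space. Malassezia stores poorly compared with most yeasts, and I wouldn't trust glycerol stocks at -20°C for six months. M. furfur and M. pachydermatis might come back, but you could easily lose fussier species such as M. globosa and M. restricta. At that temperature, the cells sit in concentrated, partly unfrozen liquid and steadily lose viability.

You only need room for two small vials per strain, a master and a working stock, so a few spare slots in someone else's box may do. If it's really tight, put one of each strain at -80°C, giving priority to isolates you can't reorder. Vapour-phase liquid nitrogen is also excellent if a cell culture neighbour will accept yeast.

Harvest fresh, actively growing cultures from modified Dixon or Leeming and Notman agar, usually at three to five days, or about a week for slow growers. Make a thick, milky suspension in Dixon broth with 15 to 20% final glycerol, and dispense about 0.5 ml per cryovial. Use a slow-cooling container if there's one handy. Revive a scraping from each strain after a week, before discarding the plates, and keep the vial on dry ice while you do it so that it never thaws.

If you can't find space today, keep the strains growing at 30 to 32°C and subculture every week or two until you can. Don't park the plates in the fridge, as the fastidious species can die off there too.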